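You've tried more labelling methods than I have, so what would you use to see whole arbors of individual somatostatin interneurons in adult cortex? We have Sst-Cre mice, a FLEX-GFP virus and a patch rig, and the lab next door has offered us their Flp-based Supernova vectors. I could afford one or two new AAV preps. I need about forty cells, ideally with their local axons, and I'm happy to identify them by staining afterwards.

I'd spend the two preps on a Cre-dependent FlpO AAV and a Flp-dependent GFP or EYFP AAV. In Sst-Cre mice, diluting the Flp virus sets the cell number, while the concentrated reporter keeps axons bright. Diluting FLEX-GFP alone tends to give dim cells, and standard Supernova ignores Cre, so you would mostly label pyramidal neurons.

1. Keep the reporter at about 2 to 5 × 10^12 vg/ml, and pilot the Flp virus at 1:1,000, 1:10,000 and 1:100,000 from a stock near 10^13. Include a Cre-negative mouse to check leak.
2. Inject 100 to 200 nl per site and wait four weeks. Aim for one to three cells per site, because their axons overlap extensively.
3. Perfuse, cut serial 200 to 300 µm sections, stain for GFP over several days and clear. Keep every section in order, and image through layer 1 to capture Martinotti axons.
4. Confirm identity by somatostatin staining, since Sst-Cre also labels some fast-spiking parvalbumin cells.

Budget roughly eight to twelve mice after the pilot.

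If you want physiology too, or titration stalls, use your FLEX-GFP to target cells for patching in 300 to 350 µm slices. Fill with 0.3 to 0.5% biocytin for 20 to 30 minutes, choosing somata at least 50 µm deep. Forty fills is realistic, but slicing will truncate the arbors.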